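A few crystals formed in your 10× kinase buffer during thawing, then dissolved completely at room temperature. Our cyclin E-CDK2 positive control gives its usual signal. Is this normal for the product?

Yes, this is normal for a concentrated kinase buffer. Salts and other components can crystallize in the cold, and since the crystals dissolved completely and your cyclin E-CDK2 control gives its usual signal, you can keep using it.

For future thaws:

1. Bring the tube to room temperature and mix until clear before pipetting, since drawing liquid off the crystals changes the concentration of both your reaction and the remaining stock.
2. Dilute what you need to 1× before putting it on ice.
3. Store the rest in small aliquots at the temperature on the label to limit repeated thawing.

You would only need to replace it if a precipitate stopped redissolving or the control signal dropped.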